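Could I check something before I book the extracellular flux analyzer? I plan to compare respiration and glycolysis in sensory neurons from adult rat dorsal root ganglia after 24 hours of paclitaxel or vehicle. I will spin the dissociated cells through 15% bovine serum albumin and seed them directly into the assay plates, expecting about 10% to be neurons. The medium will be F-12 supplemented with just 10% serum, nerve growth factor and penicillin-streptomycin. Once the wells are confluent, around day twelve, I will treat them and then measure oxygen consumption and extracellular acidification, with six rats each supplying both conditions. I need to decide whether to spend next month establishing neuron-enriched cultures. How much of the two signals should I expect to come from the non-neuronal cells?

My first thought is 90%, from the cell counts, but two things pull in opposite directions. Adult sensory neurons are large, while satellite glia, Schwann cells and fibroblasts can divide. Your 10% estimate already allows for the albumin spin, and the medium contains serum without an antimitotic, so confluence will mostly reflect non-neuronal growth.

I start with 10 neurons and 90 other cells. Assuming three doublings in twelve days and no neuronal loss, the others reach 90 × 8 = 720, leaving neurons at 10/730, or about 1.4%.

Could size rescue the neuronal signal? Assuming diameters of 30 and 12 μm, a neuron has (30/12)³, or about 16 times the volume. Allowing for neurites, I will assume 30 times the respiration, making ten neurons equivalent to 300 other cells. The non-neuronal share is then 720/1,020, or about 70%. Making the neuronal weighting threefold higher or lower gives 720/1,620 = 44% or 720/820 = 88%. That leaves the exact share unsettled, but even the favourable case is heavily mixed.

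I expect acidification to be more skewed, since proliferating cells generally export more lactate. Neuronal carbon dioxide also acidifies the medium, but is unlikely to reverse that.

Would pairing within rats cancel the background? It removes variation between animals, but paclitaxel acts on dividing cells, so the background itself may change with treatment. Confluence could soften that effect without reliably removing it, and normalizing to protein cannot tell me which cells changed.

My working expectation is that non-neuronal cells will supply roughly 70% of oxygen consumption, plausibly 45 to 90%, and probably 80% or more of acidification. Those figures are rough, but I am confident that these wells would not support a neuron-specific conclusion. I would spend next month on enrichment, and book the analyzer once staining shows that neuronal purity holds through to the assay day.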